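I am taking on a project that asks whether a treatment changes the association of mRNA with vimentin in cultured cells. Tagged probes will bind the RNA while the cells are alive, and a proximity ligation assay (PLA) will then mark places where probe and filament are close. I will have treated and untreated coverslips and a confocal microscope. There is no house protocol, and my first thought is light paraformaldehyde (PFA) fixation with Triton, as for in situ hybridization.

If I rushed ahead, I could read a low count as little association when part of the shortfall came from my preparation. For poly(A)+ mRNA and vimentin in A549 cells, 1% PFA with Triton gives fewer puncta per probe volume, and less overlap between probe and PLA signal, than methanol with acetone. Swapping PBS for the stabilizing buffer BRB80 leaves that gap in place. A staining pilot would falsely reassure me, because probe volume and vimentin immunofluorescence are similar across these treatments.

I expect, without being certain, that my cells, RNA and antibody will favor the solvents too, and starting there is cheap. After delivering the probes, I will return the cells to growth medium for 15 minutes. Next come 10 minutes in methanol and 2 minutes in acetone, each at −20 °C. After washing and blocking, I will apply anti-vimentin and anti-tag antibodies, with 1:1000 for each as a reasonable starting point, and then carry out the PLA probe incubation, ligation and amplification. I will image entire cells as stacks and divide each cell's puncta by its probe volume.

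Two controls belong in the same run. One gets probes without the tag. The other gets 6 mM acrylamide for 4 hours to depolymerize vimentin. I need both to be nearly empty before I believe the rest. If I want to confirm the fixative choice, I will put a matched PFA coverslip through the complete PLA.

I must also be careful about what the number means. Perhaps PFA upsets contacts or masks them, or perhaps the solvents let reagents in more easily or deposit RNA on neighboring filaments. I therefore cannot call the higher figure the real number of contacts. I will use methanol and acetone identically on treated and untreated cells and report the relative change.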